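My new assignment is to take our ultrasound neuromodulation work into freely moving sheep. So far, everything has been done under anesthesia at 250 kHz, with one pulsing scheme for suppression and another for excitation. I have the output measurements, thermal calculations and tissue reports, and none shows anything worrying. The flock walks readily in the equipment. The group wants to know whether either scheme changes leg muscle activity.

What is missing from my files is how a conscious sheep responds to the beam. Most could toss their heads or lurch at these settings, even with low-duty-cycle pulsing. I could easily misread that as motor excitation, so any obvious movement should make me suspect disturbance first.

I therefore need a preliminary session for every animal. I will try about ten seconds of suppression and, separately, five excitatory bursts. Whenever a sheep reacts, I will reduce the intensity and try again until it takes no notice.

I expect many to finish around a third of the old setting, near 5 W/cm² pulse-average in situ. With skull transmission of about 0.26, that means roughly 19 W/cm² in free water. The evidence is thin, and an occasional animal may need far less, so its own behavior decides.

Suppression should still be detectable, but only as a few percent. I will compare bilateral rectified electromyography with baseline in 30-second segments, looking for a contralateral dip that recovers. Randomized, filmed sessions will include no-ultrasound controls and off-target controls at each sheep's final intensity.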